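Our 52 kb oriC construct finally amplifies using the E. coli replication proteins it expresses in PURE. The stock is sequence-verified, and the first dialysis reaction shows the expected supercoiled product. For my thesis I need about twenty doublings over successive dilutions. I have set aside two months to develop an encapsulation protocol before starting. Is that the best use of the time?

Try a crowded bulk series first. Encapsulation guards against smaller circles exploiting shared proteins, but their takeover is not inevitable. They probably originate from broken, rejoined DNA during incubation, so preventing them can suffice for twenty doublings.

Start from your verified stock and keep 8% (w/v) dextran 200,000 inside and outside the dialysis membrane at every transfer. Run an uncrowded control for three rounds or longer. Look for constant amplification without accumulating smaller bands, then sequence. The evidence covers only short series, so keep encapsulation as your fallback.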